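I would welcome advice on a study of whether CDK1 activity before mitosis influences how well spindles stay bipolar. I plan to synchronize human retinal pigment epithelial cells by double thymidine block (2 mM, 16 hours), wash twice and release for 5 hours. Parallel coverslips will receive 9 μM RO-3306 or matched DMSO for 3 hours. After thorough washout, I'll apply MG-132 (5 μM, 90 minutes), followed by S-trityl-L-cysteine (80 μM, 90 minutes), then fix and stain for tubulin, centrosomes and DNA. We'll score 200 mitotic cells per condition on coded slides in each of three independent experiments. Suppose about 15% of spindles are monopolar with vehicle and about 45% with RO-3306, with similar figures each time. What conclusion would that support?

The first thing I wonder about is the thymidine, since stalled replication can leave stress that persists into mitosis. Both arms receive the same block and release, however, so that stress alone can't explain 45% against 15%. For it to mislead me, RO-3306 would have to affect spindles almost exclusively in previously stalled cells. That is possible, but cells have five hours to resume replication, badly damaged RPE cells tend to stay out of mitosis, and nothing here points to such a strong interaction. Even then, the drug would still have caused the difference in these cultures.

Next I ask whether the monopoles represent collapse, because a cell entering mitosis after S-trityl-L-cysteine is added will form one directly. Extra late entrants would need to make up roughly 35% of the treated mitotic cells to account for the gap. RO-3306 is readily reversible, and cells held at the end of G2 generally enter mitosis and build spindles within about an hour of thorough washout, inside the 90-minute MG-132 period. Vehicle cells enter more gradually, so I'd expect late entry to inflate their figure at least as much. Fixing a companion coverslip just before Eg5 inhibition would confirm that both groups start with bipolar spindles.

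I'd take the result as support for the idea that CDK1 activity before mitosis influences how well the later spindle stays bipolar. Specifically, in synchronized RPE cells, a three-hour RO-3306 treatment triples monopolarity after Eg5 inhibition, an increase of 30 percentage points, most likely because the spindles depend more on Eg5 to keep their poles apart. Whether that works through particular CDK1 substrates or through the longer G2 is the next mechanistic question.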